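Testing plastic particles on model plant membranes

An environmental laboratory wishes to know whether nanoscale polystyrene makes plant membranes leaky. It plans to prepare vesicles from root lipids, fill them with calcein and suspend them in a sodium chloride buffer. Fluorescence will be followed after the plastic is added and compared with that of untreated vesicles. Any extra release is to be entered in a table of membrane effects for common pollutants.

The measurement should be made in two media, one containing NaCl and one without it. An untreated saline sample shows what salt does alone, but cannot show what salt and particles do together. Such joint effects can account for nearly the whole signal: fluid phosphocholine vesicles leak rapidly when given both 10 nm citrate-stabilised gold and NaCl, and negligibly when given either. Whether this extends to polystyrene and root lipids is unsettled, so the working assumption is that the medium is part of the result.

Begin by forming a single batch of vesicles in 50 mM calcein and 3 mM citrate at pH 6.5. Separate them from untrapped dye by gel filtration into 500 mM sucrose containing 3 mM citrate. Sucrose supplies osmotic support without adding ions.

Next, measure the osmolarity of the loading solution and adjust a sucrose medium and a saline medium to that value. Without this adjustment, a difference between them could reflect osmotic stress as well as ions.

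Set out four groups of triplicate wells, starting at 250 μM lipid: sucrose alone, sucrose with plastic, saline alone and saline with plastic. Use the same particle dose in both media. Record fluorescence with excitation at 494 nm and emission at 514 nm. At the end, add 10% (v/v) Triton X-100, wait 30 minutes and record the maximum. Within each medium, calculate:

Release (%) = 100 × (particle signal − control signal)/(maximum signal − control signal).

Release seen only in saline indicates that the plastic's effect depends on salt. Release in both media shows that added salt is unnecessary. When neither shows release, examine the dose, particle binding and the detergent response, since particles can bind to a membrane without making it leak.

The laboratory should give polystyrene two entries in its table, one for saline and one for sucrose, with the composition of each medium stated.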